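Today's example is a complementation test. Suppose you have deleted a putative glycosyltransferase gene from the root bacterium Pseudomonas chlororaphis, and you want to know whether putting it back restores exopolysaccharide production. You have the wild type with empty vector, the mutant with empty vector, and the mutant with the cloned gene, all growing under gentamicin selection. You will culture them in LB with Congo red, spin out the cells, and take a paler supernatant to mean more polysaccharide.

Most of you would add gentamicin to those tubes out of habit. However, gentamicin is positively charged, Congo red is negatively charged, and they can precipitate, probably as ion pairs. Your centrifuge collects that precipitate along with the cells. Now even a mutant making no polysaccharide could appear to bind dye.

Could you just put antibiotic in the blank too? That does not restore the lost soluble dye, and the blank has no cells, which may influence how much falls out.

Instead, select overnight, then move the pelleted cells into antibiotic-free LB. Inoculate the three strains equally into medium with 40 µg/mL dye, and keep gentamicin out of every culture and control. Incubate without shaking, break up pellicles, centrifuge, and read at 490 nm. Subtract the reading of a matching dye-free culture, divide by that of cell-free dye medium, and take the result from one. That is your fraction bound.

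Finally, plate the endpoint cultures with and without gentamicin, because a lost plasmid can make good complementation look weak.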